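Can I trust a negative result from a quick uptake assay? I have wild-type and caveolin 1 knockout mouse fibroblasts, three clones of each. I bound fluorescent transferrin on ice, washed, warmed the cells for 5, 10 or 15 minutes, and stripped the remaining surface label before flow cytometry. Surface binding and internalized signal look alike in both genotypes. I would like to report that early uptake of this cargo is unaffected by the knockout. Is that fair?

Yes, that is fair. Brief labeling can mislead when you ask about glycosphingolipid sorting, because caveolae bud slowly and the knockout defect emerges after hours of lipid excess. Other labs' results on that defect are mixed, so check it in your own clones if you ever study those lipids.

Your cargo is transferrin, which enters within minutes through clathrin-coated pits, so your time points suit it. Divide the internalized signal by the initial surface binding, compare the clones at each time, and report that you detected no difference in early transferrin uptake.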